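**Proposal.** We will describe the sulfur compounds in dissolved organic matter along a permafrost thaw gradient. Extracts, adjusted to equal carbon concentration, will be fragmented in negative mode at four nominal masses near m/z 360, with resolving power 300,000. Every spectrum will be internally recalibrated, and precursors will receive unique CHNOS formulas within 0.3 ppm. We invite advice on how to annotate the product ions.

**Review.** Calibration drift is the customary objection, but internal recalibration of every spectrum answers it.

My concern is that identity rests on where a signal falls in a crowded mixture. Different species can fall in the same place, and the analyst then names the one already in mind. DNA researchers meet this when a single folded strand migrates as slowly as multistranded assemblies and is scored as one of them.

Here, 0.3 ppm describes how well a peak's centre is located, while its width is 1.2 mDa, about ten times larger. A formula is also unique only among the elements offered. The project could therefore overstate the sulfur signal and understate elemental diversity. Fragment matching in terrestrial material points to unresolved P-, Cl- and F-containing ions, particularly under CHOS assignments, although their share is unknown.

Please use the products to challenge each formula, however symmetrical its peak. Keep unassigned peaks, and compare measured precursor-minus-product differences with a broad negative-mode loss library covering phosphorus and halogens, starting at ±0.2 mDa. Tally consistent and contradictory matches before any subformula filter, and estimate chance matching with decoys. Where P, Cl or F losses recur above that level, mark the precursor as possibly mixed, reassign it with those elements, and seek confirmation at higher resolution.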